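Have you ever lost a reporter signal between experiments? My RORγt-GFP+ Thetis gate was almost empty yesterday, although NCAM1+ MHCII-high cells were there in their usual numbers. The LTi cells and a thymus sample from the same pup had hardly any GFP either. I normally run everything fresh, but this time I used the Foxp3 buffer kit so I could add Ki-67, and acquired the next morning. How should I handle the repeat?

The Foxp3 buffer is almost certainly responsible. It permeabilizes while fixing, so soluble GFP leaks out before it is crosslinked. Losing the signal in LTi cells and thymus too, with normal NCAM1+ MHCII-high numbers, fits that well.

For the repeat, I'd keep the kit and add an anti-RORγt antibody (Q31-378 or B2D, in PE or BV421) alongside Ki-67. Run a small aliquot fresh to confirm that the antibody and GFP gates give comparable frequencies. If your reporter is a knock-in that disrupts RORγt, expect dimmer antibody staining in heterozygotes and include an FMO.

If you need GFP itself, surface stain, then prefix in 2% methanol-free formaldehyde for 15 to 20 minutes at room temperature before using the kit. Prefixing can weaken nuclear staining, so try it on spare thymus first, comparing fresh, kit-only and prefixed cells, and acquire the same day. Anti-GFP can boost what remains, but won't recover protein that has washed out. Should neither approach work, sort live GFP+ cells and stain them for Ki-67 afterward.

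Regenotype that pup if there was no GFP at all above background, since a reporter-negative animal would look similar. Checking a little fresh thymus before fixing will catch that next time.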